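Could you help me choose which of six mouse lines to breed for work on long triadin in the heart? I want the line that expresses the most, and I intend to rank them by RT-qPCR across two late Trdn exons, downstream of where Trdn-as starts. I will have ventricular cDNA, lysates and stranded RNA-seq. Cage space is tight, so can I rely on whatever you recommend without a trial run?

Don't rank on those exons. Mouse heart makes a separate sense RNA that starts beside the Trdn-as promoter and splices onto them. That needs no pilot, and you can go straight to two checks: search your stranded reads for its first exon, which receives no upstream splices, and blot for long triadin.

Then try primers bridging the promoter, with the reverse in an exon short triadin lacks. These do need a trial, comparing tissue that makes long protein with tissue that has the internal RNA but no long protein. Choose your line from the blot and the validated assay.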